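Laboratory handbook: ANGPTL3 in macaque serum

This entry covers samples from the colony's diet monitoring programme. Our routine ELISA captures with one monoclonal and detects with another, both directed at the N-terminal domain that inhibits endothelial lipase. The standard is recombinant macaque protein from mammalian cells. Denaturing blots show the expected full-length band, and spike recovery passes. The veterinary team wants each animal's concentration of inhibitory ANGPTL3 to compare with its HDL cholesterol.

The two antibodies recognise different epitopes, so a single chain can bind both, even within the inhibitory domain. Inhibition, however, requires trimers. Recombinant standards are mostly trimeric, whereas human serum appears to contain mainly full-length monomer, making such assays overstate trimer more than twofold. Denaturing blots and spike recovery miss this. The human evidence is limited, so establish the macaque pattern as follows.

1. Use one monoclonal on both sides of the sandwich, biotinylated for capture and separately labelled for detection. This is the essential change: a captured monomer has no second site, so only oligomers register. Try an N-terminal clone, because that domain remains trimeric and active after cleavage.
2. Check the wild-type calibrator by blue native PAGE or mass photometry, since every result depends on its trimer content. For 190 kDa trimers, divide ng/mL by 190 to obtain nM.
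3. Separate pooled serum on Superdex 200 and assay trimer, total and ANGPTL3/8 to see what each assay detects. Look for one early trimer peak, with ANGPTL3/8 just after it. The total assay should add a larger, overlapping monomer peak if macaques resemble humans.
4. Repeat with separate spikes of wild type and a trimerisation-defective mutant, such as human L124A if your antibodies bind it. Selectivity is supported when wild type raises the trimer peak and the mutant raises the second total peak with little trimer signal.
5. Identify monomer by immunoprecipitation and blue native PAGE. Size markers mislead because serum monomer can elute early.
6. Run purified ANGPTL3/8, since its two ANGPTL3 chains may bridge identical antibodies. Correct for cross-reactivity or replace the clone.
7. Bleed after a consistent fast, because meals raise ANGPTL3/8 and slightly lower trimers.
8. Compare HDL with trimer concentration. Also report total, ANGPTL3/8 and the trimer-to-total ratio in matching units, because diet might shift the proportions.

The assay also counts larger oligomers, and monomer inactivity is inferred from mutants in vitro. Do not convert results into percentage inhibition in an animal.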